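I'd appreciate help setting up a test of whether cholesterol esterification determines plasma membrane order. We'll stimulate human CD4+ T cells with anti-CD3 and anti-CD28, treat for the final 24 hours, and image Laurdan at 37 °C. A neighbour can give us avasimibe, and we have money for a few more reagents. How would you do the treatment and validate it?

Your probe reports lipid packing without identifying the lipids responsible. With any such pooled signal, a drug's side activity is indistinguishable from its advertised one.

Avasimibe's side activity in activated CD4+ cells is suppression of glucosylceramide synthase, which raises ceramide and lowers hexosylceramide in the very membrane you're imaging. The consequence for order is unknown, but you could mistake a sphingolipid shift for a cholesterol shift.

Accept the gift, and buy pactimibe, which inhibits esterification without that activity, and eliglustat, which is selective for the synthase. Image all three against vehicle at non-toxic doses, matching pactimibe to avasimibe for ester depletion. Validate with esters, free cholesterol, and plasma membrane ceramide and hexosylceramide. Esterification becomes the better explanation if the Laurdan change recurs with pactimibe, without sphingolipid changes, and is absent with eliglustat.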